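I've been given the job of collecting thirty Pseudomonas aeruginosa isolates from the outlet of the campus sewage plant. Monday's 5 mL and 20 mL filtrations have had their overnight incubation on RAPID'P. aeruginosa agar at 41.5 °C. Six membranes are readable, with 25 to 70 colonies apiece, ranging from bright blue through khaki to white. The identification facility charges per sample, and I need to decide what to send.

The bright blue ones are tempting, but I'd mostly be paying to name other bacteria. In sewage effluent, the bulk of real P. aeruginosa show some brown, so the khaki colonies belong on my list together with anything blue, green or brown.

About two in three of that pool should be right, which means 30 × 1.5 = 45 picks. Before sending them, I can weed out many wrong ones for the price of six plates. A colony on top of a filter hasn't proved that it tolerates the medium, so I'll streak each onto uncovered RAPID'P. aeruginosa agar, with no membrane and up to eight per dish, for 21 ± 3 hours at 41.5 °C.

I expect about three quarters to come back, including almost every true isolate. Those that still show a target colour will go for MALDI-TOF, where roughly nine in ten should be confirmed. These are loose planning numbers that may not fit our plant, so I'll work out my actual yield before picking again.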